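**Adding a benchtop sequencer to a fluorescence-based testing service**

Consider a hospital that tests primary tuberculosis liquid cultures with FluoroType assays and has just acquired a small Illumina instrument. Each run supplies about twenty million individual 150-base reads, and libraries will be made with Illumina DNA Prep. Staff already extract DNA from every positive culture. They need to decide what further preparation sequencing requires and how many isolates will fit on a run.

The existing extraction kit, FluoroLyse, is a reasonable starting point. Alkaline lysis looks incompatible with tagmentation, which requires double-stranded DNA, but both FluoroLyse and GenoLyse can support good libraries after purification. Rejecting them on chemical grounds may commit staff to lengthy CTAB extractions needlessly.

Lyse heat-inactivated, washed, DNase-treated cells and spin out the debris. To 190 µL of supernatant, add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. Chill for an hour at −20°C, pellet, wash with 70% ethanol, dry, and redissolve in 20 µL of water. Finish with an equal volume of AMPure XP beads.

Compatibility belongs to the individual reagent. Xpert sample buffer gives unusable extracts despite apparently generous yields, so screen by amplifying about 600 bp of mycobacterial DNA before making libraries.

At roughly 22-fold median depth per million reads, four isolates per run should each reach about 100-fold. Since experience is limited, confirm library concentration, fragment size, mapping and depth locally, including on low-yield cultures.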